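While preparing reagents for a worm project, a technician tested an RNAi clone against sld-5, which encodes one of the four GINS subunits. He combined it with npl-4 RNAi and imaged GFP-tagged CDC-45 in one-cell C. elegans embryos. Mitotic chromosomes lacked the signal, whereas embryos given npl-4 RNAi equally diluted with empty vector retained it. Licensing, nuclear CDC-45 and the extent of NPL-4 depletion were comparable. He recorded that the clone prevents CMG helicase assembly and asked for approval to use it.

His reading is sound, and the clone can be approved.

Loss of mitotic CMG under npl-4 RNAi is ambiguous when the depleted protein might act after the helicase has formed. Removing an activator such as SLD-2 gives much the same picture as blocking assembly. For a protein of unknown role, one would therefore film chromosomes just after meiosis II and ask whether GINS is absent or persistent during their prolonged condensation.

Here, however, the target is part of GINS, and GINS is part of CMG. A complete helicase cannot form without SLD-5, so there is no competing explanation in which its absence leaves CMG assembled and waiting for activation. The experiment only has to show that the reagent works, and mitotic retention is a convenient way to do that.

His controls address the ordinary concerns: the unloading block is equally strong, origins are licensed, and the reporter is still in the nucleus. He should quantify chromosomal CDC-45 against the matched control, confirm the clone's identity as usual, and proceed. Filming from meiosis is unnecessary for this purpose.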